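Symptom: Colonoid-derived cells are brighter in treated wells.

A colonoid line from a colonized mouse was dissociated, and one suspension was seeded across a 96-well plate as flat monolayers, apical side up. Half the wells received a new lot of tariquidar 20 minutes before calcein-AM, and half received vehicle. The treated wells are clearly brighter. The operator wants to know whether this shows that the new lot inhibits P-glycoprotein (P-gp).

Read the increase as P-gp inhibition, and quantify it with the ordinary calcein calculation.

Brightness becomes ambiguous when the groups differ in the esterases that make calcein-AM fluorescent. This can happen when germ-free and colonized animals are compared, since colonization can induce carboxylesterases together with P-gp. Closed organoids add the difficulty of pumping into their own lumen. Here, every well came from one suspension and shares the same microbial history. Twenty minutes is too short for appreciable enzyme induction, and the pump faces the medium. Hydrolysis should be comparable, and exported substrate leaves the cell layer.

Complete the analysis as usual.

1. Inspect the wells for similar coverage and healthy cells, and confirm that solvent concentration, dye concentration, and loading time matched.
2. Confirm that all wells were read with the same settings and that none saturated the detector.
3. Subtract the background measured in cell-free wells handled in the same way.
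4. Divide mean treated fluorescence by mean vehicle fluorescence. A ratio above one, beyond the scatter among replicate wells, indicates reduced efflux.
5. Repeat on another day to confirm reproducibility. If potency matters, run dilution series of the old and new lots side by side and compare the concentrations giving half-maximal responses.
6. Report the fold increase with its variability, the cell line, the inhibitor concentration, and the exposure time.

When the pump is blocked, more calcein-AM stays inside long enough to be cleaved and trapped, which accounts for the brighter wells. If the routine checks pass, record the lot as active. This question does not call for lysate assays or transport measurements on inserts.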